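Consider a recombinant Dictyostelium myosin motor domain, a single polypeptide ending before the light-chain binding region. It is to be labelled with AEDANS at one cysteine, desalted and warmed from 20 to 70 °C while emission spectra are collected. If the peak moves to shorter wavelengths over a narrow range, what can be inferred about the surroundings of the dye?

Start from the fact that a measured spectrum sums the light from every labelled population. Its mean wavelength is therefore

L = Σ(f × q × λ) / Σ(f × q),

where f is the fraction of dye in a population, q its brightness and λ its mean emission wavelength. Moving dye into a bluer population lowers L, whatever that population is.

For a labelled subunit in a complex, the sum needs terms for bound, denatured and released material. If the last two are both bluer than the first, a fall in L has two possible sources. That is the difficulty with AEDANS on the myosin essential light chain, which is roughly 5 nm bluer off the head than on it.

This construct, however, is one polypeptide with no partner to lose. The released fraction is zero, so that term drops out and there is no free subunit to measure. The remaining terms describe the dye on native and heat-altered protein, and AEDANS emits at shorter wavelengths in less polar surroundings.

Plot L against temperature, take the midpoint of the step, and interpret the shift as burial of the dye.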